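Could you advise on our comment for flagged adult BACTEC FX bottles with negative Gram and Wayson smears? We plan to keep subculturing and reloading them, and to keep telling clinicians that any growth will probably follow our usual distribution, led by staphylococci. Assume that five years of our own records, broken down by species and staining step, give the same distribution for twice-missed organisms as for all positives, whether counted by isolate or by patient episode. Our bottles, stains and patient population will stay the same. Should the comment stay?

Yes, keep it. Borrowing the overall distribution goes wrong when the stains miss some species much more often than others. That happens in adult BACTEC FX cultures with Plus Aerobic and Lytic Anaerobic bottles, where yeasts, nearly all Candida albicans, make up about half the isolates that escape both smears. A laboratory without its own figures should start from that expectation.

You do have your own figures, however. They cover several years, separate the species and staining steps, and agree when repeat cultures from one patient are counted once. That is exactly the evidence needed to settle the question locally, and proportions from elsewhere should not override it. You need not explain the difference before using your results.

Continue to subculture each bottle and return it to the instrument. Report that no organisms were seen and that culture is pending, since blank smears exclude neither bacteremia nor candidemia. When clinicians ask what might grow, give them your usual distribution, with staphylococci first.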